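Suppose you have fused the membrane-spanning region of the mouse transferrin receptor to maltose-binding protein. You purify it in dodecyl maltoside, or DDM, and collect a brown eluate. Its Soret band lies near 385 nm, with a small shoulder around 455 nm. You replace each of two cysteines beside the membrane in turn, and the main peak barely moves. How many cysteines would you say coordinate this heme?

Spectra like these can arise when detergent has already done the mutation's job, removing a ligand while leaving heme behind. So don't count yet. Extract with fresh 1% Triton X-100, purify in 0.1%, and compare with DDM using the same membranes. If Triton gives peaks near 370 and 450 nm, suspect two thiolates, retest your mutants there, and report both detergents. We have little evidence on how widespread this is, which is why you compare for every protein. And remember that neither sample is a native membrane.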